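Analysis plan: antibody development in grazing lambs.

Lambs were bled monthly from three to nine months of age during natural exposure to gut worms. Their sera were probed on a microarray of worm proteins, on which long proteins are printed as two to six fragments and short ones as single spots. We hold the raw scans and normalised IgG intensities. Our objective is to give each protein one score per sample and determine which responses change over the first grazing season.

Fragments of one protein need not follow the same time course. An immunodominant fragment can reach a biological plateau or the scanner's ceiling early, while responses to its neighbours are still growing. A maximum would then conceal that growth. Confirming that the top fragment stays the same would offer no protection, because a high, flat fragment keeps winning. We will therefore choose the score as follows.

1. Using normalised log signals, we will calculate the Pearson correlation across bleeds for every fragment pair within each lamb and protein. We will average over pairs and lambs, since short series give noisy correlations.

2. Proteins near background will serve as the reference. Strongly bound proteins whose fragments correlate no better will be flagged.

3. We will plot each fragment against age, starting with flagged proteins, and examine raw intensities for saturation. This is the deciding step, because poor correlation can mean either a flat leader above changing fragments or a single responder among silent ones.

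4. No fragment will be excluded for brightness alone. If slides and suitable detection reagents are available, we will apply monoclonal antibodies of unrelated specificity. A lack of binding would argue against nonspecific capture.

5. Where a flat leader hides change, the score will be (x₁ + … + xₖ)/k, the mean log signal of all k fragments, leader included. The fragment set will be identical at every age, and single spots will keep their values.

6. We will compare trends from the mean, the maximum and individual fragments. If the mean remains nearly level, we will also report the dominant region and the remainder separately.

We will retain the maximum for asking whether a protein is recognised at all, and for lone unsaturated responders, whose change averaging would divide by k. Support for this approach comes from limited human data, so we will not assume that worm antigens show masking until steps 1 to 3 are complete.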